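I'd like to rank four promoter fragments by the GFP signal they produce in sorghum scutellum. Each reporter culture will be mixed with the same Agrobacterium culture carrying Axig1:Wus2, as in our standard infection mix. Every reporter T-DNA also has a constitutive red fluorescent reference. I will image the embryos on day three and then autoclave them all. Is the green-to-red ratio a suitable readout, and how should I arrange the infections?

Yes, use the ratio. Mixed cultures need extra care when the aim is to regenerate trait plants free of morphogenes. A vector that transforms sorghum alone can then fail as the helper, as limited evidence indicates for Axig1:Wus2, and early fluorescence cannot tell you whether plants will follow. Your embryos are destroyed on day three, however. Transient expression is the very thing you want, so the helper's plant yield has no bearing on the answer.

Distribute similarly sized embryos from each batch at random among the four reporters. Keep culture density, mixing ratio, infection time and imaging settings constant, and avoid saturated pixels. Include embryos infected without a reporter to measure autofluorescence, and check for bleed-through between channels.

Subtract background, then divide green by red over the same expressing regions to allow for differences in delivery. Summarise by embryo and repeat with separate batches. Report the ranking as transient activity under these infection conditions. Go ahead with your standard mix and the day-three imaging.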